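Is the end of a protein a safe place for a label? The human ion channel TRPM2 reaches the cell surface normally with three small antibody tags on its tail, yet opens poorly, probably because they disturb a neighbouring control domain. A labelled molecule can pass one inspection while failing at the job under study.

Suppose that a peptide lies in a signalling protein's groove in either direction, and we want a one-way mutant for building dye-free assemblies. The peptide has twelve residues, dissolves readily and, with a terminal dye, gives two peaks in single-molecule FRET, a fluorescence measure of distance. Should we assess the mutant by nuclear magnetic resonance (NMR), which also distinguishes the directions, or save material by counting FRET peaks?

Here too a label sits near a working surface, where it can spoil some contacts and spare others. Two peaks, like the channel's arrival at the surface, offer limited comfort: both directions survive, but one may be weakened. A feeble mutation could finish it off and appear decisive.

Choose NMR. In bacterial dockerin–cohesin complexes, a terminal dye and a mutation together can erase an orientation that remains the majority without dye. To learn whether this peptide suffers likewise, measure the mutant by NMR with and without dye, ideally alongside both forms of the original, and design the assemblies around the dye-free proportions.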